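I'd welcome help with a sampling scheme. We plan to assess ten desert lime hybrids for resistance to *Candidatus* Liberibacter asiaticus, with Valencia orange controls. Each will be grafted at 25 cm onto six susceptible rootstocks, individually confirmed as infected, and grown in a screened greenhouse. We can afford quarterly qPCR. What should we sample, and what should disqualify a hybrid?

The common fear is that plants will escape challenge, but confirming every rootstock answers it.

I would think instead about judging a living process by a long-lived molecule, especially with a steady supply next door. Remains can accumulate and be mistaken for activity. Cell biologists see this when fungal nuclei stay fluorescent after a tagged protein has been degraded, because the tag itself resists digestion.

Your durable molecule is bacterial DNA. The stocks probably keep feeding cells into the scions, and the assay cannot tell dead from living. Stem samples would therefore push you toward rejecting useful hybrids. In such material, stems can read positive all the way to the apex, occasionally near control levels, without leaf infection or transmission through budwood.

Let no stem result disqualify anything by itself. Spend the quarterly runs on midribs and young flush for two years, starting with Ct up to 34 as positive and above 36 as negative, and retesting anything between. Before the stocks decline, graft two 3–5 cm lengths of apical budwood onto healthy sweet orange, and assay its leaves after one and two years. Finish by cutting each scion to a 5 cm stub and sampling new leaves at 30 days. Take Valencia through every step, and disqualify hybrids with repeatable leaf infection or Valencia-like transmission.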